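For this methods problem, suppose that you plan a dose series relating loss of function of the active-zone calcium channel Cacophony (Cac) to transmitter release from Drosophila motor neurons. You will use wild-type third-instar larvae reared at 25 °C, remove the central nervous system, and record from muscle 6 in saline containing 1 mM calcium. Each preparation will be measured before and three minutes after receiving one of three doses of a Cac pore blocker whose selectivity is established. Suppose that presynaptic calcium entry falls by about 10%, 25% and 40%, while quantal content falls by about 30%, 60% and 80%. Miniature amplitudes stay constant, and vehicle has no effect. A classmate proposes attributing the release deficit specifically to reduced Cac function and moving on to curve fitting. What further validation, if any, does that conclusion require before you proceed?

The main reason for doubt is that release falls much more than calcium entry, which might suggest a second action of the blocker. Release, however, normally varies with roughly the third or fourth power of calcium entry. A cubic relation predicts remaining release of 0.90³ ≈ 0.73, 0.75³ ≈ 0.42 and 0.60³ ≈ 0.22. These closely match the observed losses of 30%, 60% and 80%, so the disproportion needs no additional mechanism.

A postsynaptic action could shrink evoked responses and masquerade as reduced release. Blocking glutamate receptors or lowering muscle input resistance would also shrink the miniatures, however, and these stay constant. Rundown and solvent effects would appear with vehicle, which does nothing. An action on other channels that alters the action potential is answered by the established selectivity.

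Compensation deserves consideration because this junction can adjust release homeostatically within minutes. That rapid response is triggered by impaired postsynaptic receptor function, of which the unchanged miniatures give no sign. Developmental compensation, a real concern with cac mutants, cannot arise from a three-minute treatment of wild-type larvae. Removing the central nervous system also excludes altered central drive, while measuring each preparation before and after treatment controls for differences in starting strength.

Muscle 6 receives two excitatory inputs with different release properties, but both depend on Cac, so their combined response still supports the attribution. Nonlinear summation, if responses are recorded as voltages, could affect the exact fitted exponent. It compresses the larger baseline responses most, however, and would therefore understate the deficit rather than create it.

The classmate's conclusion is justified with high confidence, and no further validation is required before curve fitting. The fit should show a steep dependence of release on remaining Cac-mediated calcium entry, with an exponent near three.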